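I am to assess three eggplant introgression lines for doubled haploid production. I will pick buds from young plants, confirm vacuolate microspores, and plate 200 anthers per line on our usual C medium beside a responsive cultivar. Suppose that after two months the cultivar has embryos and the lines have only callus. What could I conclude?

I would be judging different materials under a single condition, already known to suit my control. Any candidate whose working range lies elsewhere will look worse than it is. I think of the repair enzyme APE1, which barely cuts peptide-bearing DNA lesions in the buffer that serves for ordinary ones, yet cuts them when magnesium and pH are lowered.

So the cultivar would vouch for my handling, but I could conclude only that the lines fail on C medium. Calling them recalcitrant might throw away three good parents, and more anthers would probably bring more callus.

Some eggplant genotypes that only callus on 2,4-D and kinetin form embryos directly, within a month, on half-strength MS with 1.5% sucrose and 2 mg/L zeatin riboside. Nobody knows why, and my lines may not follow suit. Before giving a verdict, I will plate three replicates of 15 anthers per line on each medium, tally embryos and callus separately, and report the medium with every result.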